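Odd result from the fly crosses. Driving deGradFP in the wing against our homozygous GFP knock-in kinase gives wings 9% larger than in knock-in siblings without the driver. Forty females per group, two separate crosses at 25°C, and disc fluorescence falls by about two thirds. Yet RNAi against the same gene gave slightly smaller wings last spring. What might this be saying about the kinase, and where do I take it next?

The kinase may restrain wing growth, but I'd first suspect a driver or background effect. Your control siblings lack the driver chromosome, which can shift wing size by this much, particularly if they carry a balancer instead.

I'd take it in this order:

1. Compare the knock-in with driver alone against your experimental genotype, and test driver plus deGradFP with the untagged kinase. Use about 50 larvae per vial and score balancer-free flies. Enlargement in either control points to an artefact. Include background-matched untagged flies without the driver too, since tagging may alter expression or function. If the knock-in alone shrinks wings, degradation may just be undoing that, so compare kinase levels with untagged discs using an antibody against the kinase itself.
2. Deplete with hh-Gal4 or en-Gal4 and measure the posterior to anterior area ratio, which cancels body size. Count hairs in a fixed area too, since each marks one cell, to separate cell size from number.
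3. Repeat the RNAi alongside, with a second, non-overlapping hairpin, in the knock-in so that GFP reports depletion. If only the original shrinks wings at similar knockdown, it's probably off-target.
4. If both results hold, test dose. Partial loss might promote growth while stronger loss kills cells, so stain for cleaved Dcp-1 and examine null clones. Nanobody binding could also alter the remaining kinase's activity, which a nanobody lacking the F-box would test.

If the enlargement survives these controls and an untagged kinase transgene reverses it, you have a good case for a growth suppressor. Start with Hippo reporters for more cells, or insulin and TOR readouts for larger ones.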